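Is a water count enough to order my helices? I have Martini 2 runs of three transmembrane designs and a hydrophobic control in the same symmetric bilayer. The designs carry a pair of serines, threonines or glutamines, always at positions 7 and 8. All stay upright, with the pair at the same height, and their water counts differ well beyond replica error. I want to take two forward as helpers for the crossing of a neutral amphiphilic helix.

Yes, rank them by water. That measure becomes misleading when designs place their polar residues at different depths. A residue near the midplane can lower the crossing barrier by depleting lipid tails while staying dry, so a depth series needs a count of central tail beads too. Your pairs all sit at one height, so no design gains that hidden advantage. When only residue type changes, more water generally goes with easier crossing.

For each run, average the number of water beads within 2.5 nm of the helix in the membrane plane and 2.0 nm above or below the bilayer center. Use at least a microsecond of simulation, and subtract the control's value. Since your pair is off center, look at each leaflet as well. Your differences are already resolved, so take the two largest increases forward.

Labs have had mixed results with such proxies, so confirm the order by calculating the crossing free energy of your peptide beside each of the two.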